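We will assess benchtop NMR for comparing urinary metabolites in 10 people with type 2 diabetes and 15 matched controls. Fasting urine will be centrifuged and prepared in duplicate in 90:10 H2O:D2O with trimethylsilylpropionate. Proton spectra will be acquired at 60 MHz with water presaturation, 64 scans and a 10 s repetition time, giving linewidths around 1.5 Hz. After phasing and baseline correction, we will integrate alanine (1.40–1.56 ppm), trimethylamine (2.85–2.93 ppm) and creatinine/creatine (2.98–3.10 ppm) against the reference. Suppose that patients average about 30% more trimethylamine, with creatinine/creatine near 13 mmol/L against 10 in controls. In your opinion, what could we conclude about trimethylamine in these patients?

Let's start with what fixed-window integration relies on. It works for well-separated peaks, as in high-field spectra, or for neighbours of comparable size. Here we have a trace amine beside one of urine's strongest signals, and at 60 MHz its window lies only about 7 to 12 Hz from the creatinine methyl peak.

A Lorentzian line 1.5 Hz wide puts roughly 1.3% of its area into that window. With 10 mmol/L creatinine, and three protons against trimethylamine's nine, we get roughly 45 µmol/L of apparent trimethylamine. Real urinary trimethylamine is usually in the low micromolar to low tens range, so the tail probably dominates, and ordinary baseline correction won't reliably remove it. Raising creatinine from 10 to 13 mmol/L raises that tail by 30%, exactly the difference we see.

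Even if we measured trimethylamine cleanly, urine that was 30% more concentrated would give the same result, since the added reference doesn't correct for dilution.

So we couldn't conclude that these patients have elevated trimethylamine. We are most likely measuring creatinine twice, and the ratio to creatinine is essentially unchanged. We should run creatinine-only standards at 10 and 13 mmol/L through the same integration, then measure trimethylamine by high-field NMR or mass spectrometry, normalised for dilution.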